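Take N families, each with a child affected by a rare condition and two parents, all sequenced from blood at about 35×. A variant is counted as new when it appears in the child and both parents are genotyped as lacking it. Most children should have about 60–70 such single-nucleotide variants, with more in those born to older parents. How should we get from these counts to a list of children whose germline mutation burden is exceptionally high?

Start with what is observed. The child inherits from a parent's germline, but the caller sees that parent's blood.

Let the parent be heterozygous at a site, and let a fraction f of blood cells lose the transmitted allele. Its expected read fraction is (1 − f)/2 after copy-neutral loss of heterozygosity, or (1 − f)/(2 − f) after deletion. At f = 0.9, either leaves about two supporting reads in a 35× genome, and sometimes none. The parent appears to lack the variant, while the child is a convincing heterozygote. Repeated across a long region, this produces hundreds of false calls even after standard filtering.

A large count alone therefore cannot establish hypermutation. However, the loss also makes the calls cluster, depletes that parent's heterozygous genotypes, and leaves traces in the parent's reads. The procedure follows from these consequences.

1. Model the expected count as a + b × paternal age + c × maternal age, using negative binomial regression with an identity link. With three coefficients, test studentized residuals against t with N − 3 degrees of freedom, flagging high values at P < 0.05/N.
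2. Plot each outlier's calls by position and look for a cluster on one chromosome.
3. Within a cluster, calculate each parent's heterozygous-to-homozygous ratio. Look for a drop in one parent and low-level alternate reads at the called sites. This works for both kinds of loss.
4. Where clustering and loss coincide, treat the calls as probably inherited and exclude the trio. In rare disease blood trios called with Platypus, expect this to remove roughly half of extreme outliers.
5. Inspect reads and data quality in the remainder, and remove poor-quality trios.
6. Refit, since false counts distort the model and can conceal a few real outliers.

List the clean outliers from the refitted model, and interpret their phasing, allele fractions and mutational signatures.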